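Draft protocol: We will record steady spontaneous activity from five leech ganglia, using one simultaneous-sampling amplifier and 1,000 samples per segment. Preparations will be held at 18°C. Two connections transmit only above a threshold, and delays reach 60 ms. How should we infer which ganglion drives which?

Comments: Timing offsets between channels are the usual worry, but simultaneous sampling removes them. More awkward is a response that standard equations omit, because fitted quantities soak up omissions. Isotope constants fitted to microbial incubations can drift with labelling strength, probably by absorbing unmodelled oxygen exchange.

Here, linear measures such as partial directed coherence (PDC) would probably mimic thresholds by borrowing other ganglia's signals. That could invent connections throughout the preparation, despite surrogate testing. Reports are mixed, so check:

1. Compute PDC against at least 100 phase-randomised surrogates.
2. Compute the nonlinear measure partial mutual information on mixed embedding (PMIME), covering 60 ms of lags.
3. If PDC is much denser and disagrees strongly, distrust all its edges.
4. Since PMIME can fail on frequency-specific coupling, choose between them using about 100 matched simulations each of known linear, thresholded and band-limited networks.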